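Ten minutes into the assay, the trace from a refolded enzyme can still be bending upward. Its subunits are nearly ready, but a chaperone protein keeps grabbing them and postponing assembly. Take the opening slope and you undercount recoverable enzyme.

Now picture Toxoplasma parasites, counted by the holes they clear in a cell layer. Under the drug atovaquone, some mutants survive but need about twelve days to make holes. At one week you call them dead. Both times, you have stopped before the outcome arrived.

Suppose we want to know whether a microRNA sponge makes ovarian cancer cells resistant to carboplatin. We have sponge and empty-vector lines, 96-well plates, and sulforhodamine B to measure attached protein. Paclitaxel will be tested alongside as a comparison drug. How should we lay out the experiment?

Fixing a plate imposes a deadline, and anything slower than that deadline goes unseen. For the enzyme and parasite we were awaiting activity; here we await death. Sensitive cells probably persist for days after lethal damage, so an early stain can erase the resistant line's advantage.

Overlap at the customary 72 hours can conceal substantial carboplatin resistance, at least in one model, however tight the replicates or clear the paclitaxel shift. So run both 72 and 120 hours, three independent times. Try 2,500 to 5,000 cells per well so that untreated cultures keep growing, include lower doses, and calculate fold resistance separately for each exposure.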